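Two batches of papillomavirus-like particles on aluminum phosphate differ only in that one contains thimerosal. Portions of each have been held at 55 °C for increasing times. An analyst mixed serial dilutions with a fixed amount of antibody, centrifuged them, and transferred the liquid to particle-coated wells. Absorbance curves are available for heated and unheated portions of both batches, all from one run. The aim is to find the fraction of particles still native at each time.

Absorbance comes from antibody that the sample failed to capture, so it falls as nominal antigen concentration x rises:

A = bottom + (top − bottom)/(1 + (x/EC50)^slope).

Suppose heating leaves a native fraction f and changes nothing else. Then x becomes fx, the plateaus and slope stay put, and the midpoint moves to EC50/f. Therefore f = unheated EC50/heated EC50.

This result requires that both curves respond identically to native antigen. Dissolved thimerosal, however, survives centrifugation and enters the wells, where it can depress the top and alter the slope, possibly by harming the coating or antibody. A fit borrowed from the plain batch would count that missing color as extra antigen. With unequal shapes, the error need not be a constant factor that time-zero normalization removes.

The unheated curve must therefore come from the identical formulation, thimerosal included, diluted the same way. Fit it freely, carry its plateaus and slope over to that batch's heated portions, and take the midpoint ratio. Inspect the residuals, because the derivation holds only if heating preserves the shape.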